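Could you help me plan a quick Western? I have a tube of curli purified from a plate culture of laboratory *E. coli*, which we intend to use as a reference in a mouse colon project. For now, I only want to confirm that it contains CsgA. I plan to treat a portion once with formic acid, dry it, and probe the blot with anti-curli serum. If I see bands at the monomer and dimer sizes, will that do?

Your material is purified from culture, and you only need to identify its subunit. One formic acid treatment gives detectable CsgA monomer and dimer from purified curli, so your plan will do.

A single treatment becomes a concern when the fibers have to be extracted from gut tissue. In colon from *Salmonella* Typhimurium-infected mice, it leaves anti-curli signal at the top of the well, and someone reading only the monomer position could wrongly call the tissue negative. Three rounds of acid, freezing and lyophilization are the default for such samples. Your tube involves no recovery from tissue, so you can proceed as follows.

1. Pellet a portion of the fibers and remove the storage liquid.
2. Working in a fume hood, resuspend the pellet in 90% formic acid. You do need this step, since curli survive boiling in SDS.
3. Freeze the suspension for 1 hour at −80°C, and lyophilize it for 24 hours in equipment that tolerates acid.
4. Dissolve the dried material in 1× SDS sample buffer, and spin it at 25,000 × g for 2 minutes.
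5. Load the supernatant without boiling, next to a molecular weight ladder.
6. Run the gel, transfer it, and probe with your anti-curli serum. Look for the CsgA monomer and for a dimer at about twice its apparent mass.

If you transfer the wells, expect some signal there too. Purified curli leave some behind after one treatment, and this takes nothing away from the bands below. You are asking whether CsgA is present, which doesn't require every fiber to come apart.

Treat the sample once, and if the expected subunit bands appear, label the tube as confirmed to contain CsgA.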